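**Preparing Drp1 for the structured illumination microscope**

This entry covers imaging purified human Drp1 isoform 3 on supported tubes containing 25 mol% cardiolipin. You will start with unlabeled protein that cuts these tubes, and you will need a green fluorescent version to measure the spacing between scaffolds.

Most people would attach Alexa 488 maleimide, add unlabeled protein and check cutting. However, that dye can abolish lipid-stimulated GTPase activity while unlabeled Drp1 keeps cutting.

1. Try mEGFP fusions or BODIPY-FL iodoacetamide, which can retain stimulation, although GFP lowers activity and BODIPY may cause aggregation.
2. Measure each probe's GTPase rate alone, with and without cardiolipin liposomes. Reject ratios near one, which mean no stimulation.
3. Confirm that it binds tubes alone, because mixtures hide defects.
4. Verify even recommended probes yourself, since experience varies among labs.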